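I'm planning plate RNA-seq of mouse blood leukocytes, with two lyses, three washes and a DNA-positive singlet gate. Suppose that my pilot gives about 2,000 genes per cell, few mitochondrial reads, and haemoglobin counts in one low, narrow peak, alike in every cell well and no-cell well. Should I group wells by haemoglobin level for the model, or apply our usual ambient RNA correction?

The thing to ask is whether an apparently single object hides extra members, whose material would be counted as its own. Gene delivery particles do this when they cluster and appear as one big particle in light scattering. In sorts like yours, red cells probably hitch a ride with leukocytes, and roughly 40% of passing wells can end up with globin, in tiers worth modelling as a covariate.

But passengers arrive in some droplets and not others, so they would lift a subset of wells above the blanks. You describe the same low level everywhere, including wells that receive no cell. That is the pattern of ambient RNA, and splitting its single peak would just categorise noise. If the pilot comes out that way, use your usual correction and proceed.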